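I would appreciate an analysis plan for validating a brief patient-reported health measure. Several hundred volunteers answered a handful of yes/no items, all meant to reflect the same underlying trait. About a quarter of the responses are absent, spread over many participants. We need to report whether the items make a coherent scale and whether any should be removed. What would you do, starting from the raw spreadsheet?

The missing quarter is what stands out, because its handling could decide your verdict. If you enter the most likely response given the participant and the item, those cells become exact functions of the remaining answers. A Rasch model expects chance variation, and estimating it again will not restore any. At your level of missingness, expect a valid scale to fail its fit test most of the time, even if the omissions were accidental.

Begin with the spreadsheet as it stands. Use marginal maximum likelihood, so that everyone contributes whichever items they answered. Obtain the scalability coefficient H from pairwise tables, and test fit with Q1, which sets observed item counts against expected counts in each score group. False rejections should be much closer to the nominal rate, though still somewhat high, and reliability will drop.

Complete the table only if something requires it. For participants who answered more than half the items, use estimated ability θ and difficulty δ to sample yes with probability 1/(1 + exp(δ − θ)). Retain everyone else's observed responses. Publish the original difficulties, as sampling can alter their spread. Avoid substitutes: draws from logistic regressions on other items can still inflate rejection, while rounded person means exaggerate variance, H and reliability despite acceptable fit.

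Get a second opinion on fit from participants who answered everything. Do not rely on their parameter estimates, because mean ability will be too high if low scorers skip more, and your data cannot rule that out.

Finally, rehearse the analysis before removing any item. Generate datasets from your fitted model, erase responses at your observed rates, both at random and more heavily at low ability, and repeat every step. Compare rejection frequency, H, reliability, latent variance and difficulty spread before and after erasure.

That rehearsal matters because support for this advice is thin. It may not extend to long scales, ordinal items or other tests, and it does not cover multiple imputation. If this much nonresponse is trait-related, none of these options is dependable on every index.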